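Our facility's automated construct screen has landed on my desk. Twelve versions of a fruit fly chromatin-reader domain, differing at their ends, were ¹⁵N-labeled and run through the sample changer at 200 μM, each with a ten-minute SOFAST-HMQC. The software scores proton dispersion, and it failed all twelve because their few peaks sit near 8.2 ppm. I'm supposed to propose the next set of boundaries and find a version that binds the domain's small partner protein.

Before ordering primers, I should ask what the score can see. SOFAST-HMQC loses slowly tumbling amides just as an HSQC does. A folded construct that self-associates would display only its flexible bits and fail alongside a truly disordered one.

I'll pick two constructs spanning the whole predicted domain and compare their peak counts with length minus prolines minus one. Then I'll remeasure at roughly 20 μM, adding CHAPS by increments toward 10 mM under the same pH and temperature. Tenfold dilution needs a hundred times the scans for equal sensitivity, so these become overnight runs. Those concentrations are only a starting guess, and I'll take the mildest condition that restores most peaks. If dispersed signals come back, we keep the constructs. A nearly full, sharp set that remains clustered would justify revisiting boundaries.

The binding screen needs a detergent-free arm in case CHAPS blocks the contact. There I'll monitor labeled partner for attenuation and shifts with unlabeled construct in slight excess, using a nonbinding domain as the control.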